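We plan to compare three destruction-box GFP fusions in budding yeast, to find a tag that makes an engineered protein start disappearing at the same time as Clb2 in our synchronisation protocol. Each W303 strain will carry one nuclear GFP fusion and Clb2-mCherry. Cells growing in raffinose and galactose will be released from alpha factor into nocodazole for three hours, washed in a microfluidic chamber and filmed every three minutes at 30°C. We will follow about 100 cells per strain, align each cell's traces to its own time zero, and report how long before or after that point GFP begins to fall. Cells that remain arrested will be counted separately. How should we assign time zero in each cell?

You want a tag that starts disappearing when Clb2 does, and every cell carries Clb2-mCherry alongside the candidate. After nocodazole removal, cells will take different lengths of time to rebuild a spindle and satisfy the checkpoint. Counting from the wash would mix that recovery time into your comparison, so the reference needs to be an event within each cell.

Anaphase is a familiar landmark, but it would answer your question indirectly. You would still have to locate Clb2 loss relative to it, and a spindle marker would add strain construction without improving the comparison. The start of the mCherry decline gives you the offset you want directly.

Clb2 does disappear in stages, with Cdc20 driving an initial loss and Cdh1 clearing the remainder. That makes its halfway point or steepest fall a poor reference, but leaves the first sustained decline meaningful. Three hours in nocodazole might alter the timing compared with an undisturbed cycle, although that is acceptable because you are choosing a tag for this very protocol.

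Slow mCherry maturation should matter little, since much of the protein will have matured during the arrest and destruction removes molecules that are already fluorescent. Continued synthesis in galactose could delay a visible GFP fall, but net disappearance is what you are selecting for. Bleaching should give a gradual drift rather than a sharp bend. Nuclear division is more likely to mislead, because following only the mother nucleus would make partitioning look like simultaneous destruction in both channels.

I would set time zero at the onset of the first sustained Clb2-mCherry decline in each cell, estimated as the bend between a fitted baseline and a falling line. Find the GFP onset independently by the same rule, and sum each signal over mother and bud so that division cannot create the bend. Keep arrested cells separate, as planned, and choose the tag whose offsets cluster most closely around zero. I am confident this is the right reference, although tags differing by much less than your three minute frame interval may be effectively tied.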